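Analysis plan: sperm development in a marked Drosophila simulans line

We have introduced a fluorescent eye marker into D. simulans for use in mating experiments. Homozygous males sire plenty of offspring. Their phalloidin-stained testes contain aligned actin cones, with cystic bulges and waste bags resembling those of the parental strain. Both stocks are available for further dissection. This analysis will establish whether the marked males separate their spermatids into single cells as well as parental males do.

Declaring the line normal now could overlook failure in as many as half its cysts. Successful cysts can supply sperm while their neighbors fail, and cones can advance without wrapping spermatids in membrane. Evidence for such hidden failure is thin and comes from D. melanogaster, so we will check directly against parental controls.

1. We will record the phalloidin result as unresolved and fix an acceptable difference from controls before collecting more data.
2. We will cross-section testes from two- to four-day-old males of both stocks for transmission electron microscopy. The verdict depends chiefly on this step.
3. We will select mature cysts by central position and differentiated mitochondrial derivatives, including a dark major derivative. Younger cysts normally share cytoplasm, and darkening precedes individualization, so controls will show how often we admit unfinished cysts.
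4. We will score enclosure, requiring a separate membrane around each axoneme and its derivatives. Several axonemes in common cytoplasm will count as failure.
5. We will score cytoplasm removal separately, since enclosed cells can retain large cytoplasmic fingers. Active effector caspase signal persisting behind the bulge will support failed clearance, provided the line stains at all.
6. We will count each cyst once, sample several males, and report defective fractions per male. Zero failures among n independent cysts gives a 95% upper bound near 3/n, or 5% for 60. Clustering within males makes that optimistic.
7. We will check mitochondrial differentiation and axonemal tubulin polyglycylation, because abnormalities there could make any individualization defect secondary.

We will call the line normal only if both scores fall within our margin. If sections cannot be obtained, we will report only that males are fertile and cone movement appears normal.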